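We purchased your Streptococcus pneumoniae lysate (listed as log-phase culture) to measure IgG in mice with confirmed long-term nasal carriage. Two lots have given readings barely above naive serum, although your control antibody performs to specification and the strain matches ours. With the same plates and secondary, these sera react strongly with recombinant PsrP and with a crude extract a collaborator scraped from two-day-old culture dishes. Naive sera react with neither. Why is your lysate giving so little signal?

The likeliest explanation is that our log-phase lysate contains little of the antigens your mice responded to. During prolonged carriage, pneumococci grow largely as biofilms and express a different mix of proteins from those in rapidly growing broth cultures. PsrP is associated with biofilm growth, and your collaborator's two-day dishes are probably closer to that state. Our control antibody can therefore perform normally while your sera find little to bind, and a third lot is unlikely to help.

Preparation may also contribute. PsrP is very large and anchored to the cell wall, so it can be lost with the debris when a lysate is clarified. Poor coating is less likely if the control antibody worked on your own plates.

To distinguish growth state from extraction, grow log-phase and biofilm cultures of your strain. For biofilms, dilute 1:100 into Todd-Hewitt broth with 0.5% yeast extract in polystyrene dishes, leave for 24 hours at 37°C in 5% CO2, wash gently twice with PBS and collect the adherent layer. Check a spare dish with crystal violet, since poor biofilm formers give little extra signal. Extract both cultures identically, for example by bead-beating in PBS without detergent or clarification. Coat both alongside our lysate at 1, 3 and 10 µg/mL, then titrate pooled carrier and naive sera from 1:50. If only the biofilm extract works, growth state is responsible. If both of your extracts work, our processing is the likelier cause.

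For your study, I would use one large, aliquoted batch of biofilm extract stored at −80°C, run alongside log-phase lysate, with recombinant PsrP as a defined additional readout. Include an extract of uninoculated dishes to check for reactivity with medium components.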